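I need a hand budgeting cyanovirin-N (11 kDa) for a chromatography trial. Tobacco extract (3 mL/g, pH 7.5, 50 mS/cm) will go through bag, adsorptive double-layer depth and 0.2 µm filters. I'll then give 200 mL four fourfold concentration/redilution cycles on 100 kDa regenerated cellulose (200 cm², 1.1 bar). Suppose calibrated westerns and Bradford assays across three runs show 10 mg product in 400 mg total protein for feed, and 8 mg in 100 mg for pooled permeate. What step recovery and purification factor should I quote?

Let's start with the mass balance. We feed in 10 mg of product in 400 mg of protein, which is 2.5% purity, and collect 8 mg in 100 mg, which is 8%. That makes physical sense, because an 11 kDa protein should pass a 100 kDa membrane while large host proteins such as RuBisCO stay behind. Each cycle takes 200 mL down to 50 mL, so we collect about 600 mL. Free passage would recover over 99%, so the missing 2 mg suggests modest retention, adsorption or hold-up.

Could leftover phenolics and DNA foul the membrane or bind the product? They could, but adsorptive depth filtration reduces that burden, 50 mS/cm weakens electrostatic binding, and regenerated cellulose binds little protein. We are also loading only 10 L/m². Above all, any effect on protein passage is already included in the amounts we measured, so it needs no further deduction.

We should also ask whether Bradford reads the two pools fairly. They contain 2 mg/mL and about 0.17 mg/mL, both measurable with suitable dilutions and buffer blanks. Differences in protein composition or phenolic background could bias the ratio somewhat, but an illustrative 10% mismatch would move the purification factor by only about 0.3. It would leave recovery untouched, since that comes from the calibrated westerns.

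So we quote 80% step recovery and a 3.2-fold purification, from 2.5% to 8% purity, for clarified feed to pooled permeate. For the chromatography budget, each 200 mL of feed gives us 8 mg of cyanovirin-N in 100 mg of total protein and about 600 mL, or roughly 13 µg/mL product. We therefore need 25 mL of clarified feed per milligram to be loaded, with upstream filtration losses counted separately if we budget from leaf mass.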